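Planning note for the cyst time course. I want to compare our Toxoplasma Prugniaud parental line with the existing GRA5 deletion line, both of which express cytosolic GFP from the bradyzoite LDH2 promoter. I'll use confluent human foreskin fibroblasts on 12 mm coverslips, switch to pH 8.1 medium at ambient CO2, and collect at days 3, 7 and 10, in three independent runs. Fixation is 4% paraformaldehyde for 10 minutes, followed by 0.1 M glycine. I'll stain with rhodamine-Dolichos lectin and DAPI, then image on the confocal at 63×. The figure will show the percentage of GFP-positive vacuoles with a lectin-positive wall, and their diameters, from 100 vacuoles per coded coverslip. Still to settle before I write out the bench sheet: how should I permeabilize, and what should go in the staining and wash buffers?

Dolichos lectin is a large protein that must cross the fibroblast plasma membrane and the cyst membrane to reach the GalNAc-bearing glycoproteins of the wall. Saponin would open the host membrane, but its action depends on cholesterol and is partly reversible. Since GRA5 normally resides in the membrane around the parasites, there is a risk that such gentle treatment would give unequal access in the two lines, which would be scored as a wall defect. Triton X-100 dissolves both barriers and largely removes that concern.

Triton could be the wrong choice if it extracted the signals being counted. However, the GFP sits in parasite cytosol that has been crosslinked by 4% paraformaldehyde, and ten minutes normally retains ample fluorescence. The wall glycoproteins are also fixed in place. A mutant wall might be looser, but nothing stated suggests that it would wash away after fixation, and the readouts of lectin positivity and diameter do not require intact lipids. Methanol offers no advantage and could dim GFP and shrink the cysts. The alkaline medium will be gone before staining, and glycine will have quenched the aldehydes that might trap lectin.

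In the staining solution, the lectin would encounter competing sugars if serum or milk were used, whereas purified BSA is not glycosylated. Its binding site also depends on bound divalent metal, which favours a buffer containing calcium and no chelator. Triton permeabilization is permanent, so detergent need not be carried forward.

The conventional protocol can be adopted with high confidence. Permeabilize with 0.2% Triton X-100 in PBS for 10 minutes at room temperature, then block for 30 minutes in 3% purified BSA in PBS containing calcium and magnesium. Stain for an hour in the dark in the same blocking buffer with DAPI and lectin at a typical 10 µg/ml. Wash three times for five minutes in PBS with calcium and magnesium, without detergent, and mount.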